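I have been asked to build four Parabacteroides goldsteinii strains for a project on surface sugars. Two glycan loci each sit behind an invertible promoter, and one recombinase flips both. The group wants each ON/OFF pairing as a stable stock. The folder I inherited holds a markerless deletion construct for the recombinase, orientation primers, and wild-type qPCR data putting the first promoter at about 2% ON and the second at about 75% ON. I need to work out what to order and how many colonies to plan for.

Deleting the enzyme will freeze whatever each cell happens to carry. If the switches are independent, first ON with second OFF has a frequency of 0.02 × 0.25 = 0.005. A 95% chance of finding it takes n = ln(0.05)/ln(1 − p) independent deletants, or about 600. Colonies from one integrant are relatives, so I could type a whole plate and see one pairing.

I should make just one confirmed deletant, in any orientation, and lend it the enzyme for a while. Recombinase supplied from a plasmid can remove the native bias, and losing the plasmid fixes the switches again.

I will clone the intact gene, with a working promoter, into a shuttle plasmid that replicates in this species. An integrating vector will not do, since I need the gene to leave. After introducing the plasmid, I will grow under selection and run orientation PCR beside the deletant and wild type. Both orientations of both promoters must be well represented before I continue. Otherwise I will passage longer or adjust expression. The evidence comes from one enzyme in one Bacteroides species, so this check matters in my organism.

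Next I will passage several separate cultures without antibiotic, plate them, and patch for sensitive colonies, passaging further if those are scarce. I will type both switches and put the first batch's frequencies into the formula. A pairing at 10% needs about 30 clones.

I will restreak several independent isolates of each pairing, confirm by PCR that plasmid and intact gene are gone, and retype after passage. Continued flipping would suggest a second recombinase. I will also sequence the switches, since repeat number can vary and may affect transcription, and measure both transcripts in all four strains, since one locus can influence the other. Settling needs checking before any optical density comparisons.

If curing fails or a pairing never appears, I will install it by allelic exchange.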